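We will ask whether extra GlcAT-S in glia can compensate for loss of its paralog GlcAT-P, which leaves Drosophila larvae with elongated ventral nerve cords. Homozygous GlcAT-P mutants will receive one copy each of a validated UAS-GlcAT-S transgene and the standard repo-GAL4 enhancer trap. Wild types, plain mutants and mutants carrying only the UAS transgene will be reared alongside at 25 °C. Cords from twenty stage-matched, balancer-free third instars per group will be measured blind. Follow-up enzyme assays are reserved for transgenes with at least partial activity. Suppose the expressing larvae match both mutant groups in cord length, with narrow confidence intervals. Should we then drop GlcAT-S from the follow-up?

Twenty blind measurements per group with narrow intervals would leave little room for a substantial net shortening. Stage matching and balancer exclusion remove the obvious sources of variation, and the UAS-only group covers insertion effects and leaky expression. Failed expression is also unlikely with a validated transgene and a strong driver at 25 °C.

The expressing larvae nevertheless differ from the mutant controls in two ways: they make extra GlcAT-S, and they carry repo-GAL4. That enhancer trap is an insertion in repo, a gene required for glial differentiation, and can reduce its function. One copy usually does little in healthy animals, but glia help shape the nerve cord, and in these mutants that process is already compromised. I also recall, though not securely, that reduced repo function worsens GlcAT-P elongation.

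For this to hide a rescue, the two effects would have to be similar in size. Cancelling a complete rescue would be quite a coincidence, but your threshold is partial activity. If, for illustration, the mutation lengthened cords by 50 percent of normal and the driver added another ten points, GlcAT-S could remove a sixth of the total excess and leave the larvae matching both mutant groups. Narrow intervals would simply measure that cancellation precisely.

The size of the available rescue is also unknown. If much of the requirement for GlcAT-P lies outside glia, even a fully equivalent enzyme might shorten the cord only modestly with this driver, making a small driver effect more consequential.

Dropping GlcAT-S on this result would therefore carry a real risk of discarding a partly active enzyme. Keep it on the list until you have compared the expressing larvae with homozygous mutants carrying repo-GAL4 alone, reared alongside. If the driver-only cords are longer, GlcAT-S qualifies for the assays. If they match, drop it as showing no useful compensation from glia.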